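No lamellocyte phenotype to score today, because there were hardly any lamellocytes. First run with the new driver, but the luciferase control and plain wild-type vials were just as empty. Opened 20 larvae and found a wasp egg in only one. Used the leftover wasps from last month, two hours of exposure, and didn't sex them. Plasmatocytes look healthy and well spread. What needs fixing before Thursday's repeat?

Fix the infestation. With an egg in only one of 20 larvae and both controls empty, most animals were never parasitized, so this run says nothing about the driver. The healthy plasmatocytes suggest your bleeding is fine.

These are the likely causes, in order:

1. The wasps were too old or included too few females. Get a fresh batch, ideally 3 to 7 days old, kept with males and fed honey. Sex them under CO2 the day before: males have much longer antennae, while females have short ones and an ovipositor. Use about 10 females per 50 to 100 larvae.
2. Exposure was too short. Two hours can work with good females, but allow 4 to 6 hours at 25°C, on shallow food so the larvae cannot burrow out of reach. Giving the females spare larvae a day beforehand helps, as experienced wasps lay more readily.
3. The larvae may have been the wrong age. Use second instars, about 48 to 72 hours after egg laying, and check now that your crosses will supply them on Thursday.

Run a pilot on spare wild-type larvae before then. Watch for 10 minutes to see whether females probe and sting, then dissect 10 to 20 larvae the next day. Aim for about 80% parasitized, mostly with one or two eggs. The eggs are translucent and often tucked among the gut and fat body, so tease the tissues apart. By 48 hours, look for hatched wasp larvae too.

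If the rate stays low, double the females or expose overnight, accepting looser timing and more superparasitism. If you cannot get young wasps, borrow some or postpone. Also confirm the species, since Leptopilina boulardi induces plenty of lamellocytes whereas L. heterotoma destroys them.

On Thursday, include a spare wild-type vial to dissect on Friday as an early check. Bleed at 48 hours and score only larvae with a confirmed egg, wasp larva or capsule.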